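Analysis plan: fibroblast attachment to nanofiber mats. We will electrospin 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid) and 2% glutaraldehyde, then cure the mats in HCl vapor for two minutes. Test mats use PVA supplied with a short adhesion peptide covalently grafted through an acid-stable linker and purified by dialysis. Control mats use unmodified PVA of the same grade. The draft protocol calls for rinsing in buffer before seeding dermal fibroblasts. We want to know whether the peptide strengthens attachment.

The buffer rinse will go ahead as drafted. The choice of first liquid matters when free peptide is simply blended into this formulation, because curing stabilizes the fibers while leaving the peptide able to leach out. Such mats need 12 hours in 1 M NaOH before any wash. Our peptide is already bonded to the chains that form the crosslinked fibers, so that treatment is unnecessary.

1. Spin independent batches of both materials, cure them promptly and store them dry. Confirm by electron microscopy that fiber diameters and pore sizes are comparable.
2. Rinse in buffer, then wash in culture medium until the pH remains that of fresh medium.
3. Mount the mats in eight-well plates, disinfect them under ultraviolet light and equilibrate them in medium at 37 °C. Test extracts for cytotoxicity, since residual glutaraldehyde could affect attachment.
4. Seed 50,000 cells in 500 µL per well, with both materials represented on every plate.
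5. After four hours, shake at 50 rpm for 10 minutes. Most cells stick weakly even to plain PVA, so counts made without shaking could conceal a real difference.
6. Count attached and floating cells with the sample labels hidden. Calculate the attached fraction as attached / (attached + floating).
7. Average replicate wells within each batch. Report the difference between grafted and plain PVA with a 95% confidence interval, treating the batch as the experimental unit.
8. Check specificity in parallel wells containing 100 µg/mL soluble peptide or its scrambled version. Only the active peptide should reduce attachment.
9. Image additional wells after one and two days, recording whether cells form layers or aggregates.

A higher attached fraction that is reduced specifically by soluble peptide will be read as peptide-mediated adhesion. If the materials perform alike, we will report no detectable benefit at this grafting density.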